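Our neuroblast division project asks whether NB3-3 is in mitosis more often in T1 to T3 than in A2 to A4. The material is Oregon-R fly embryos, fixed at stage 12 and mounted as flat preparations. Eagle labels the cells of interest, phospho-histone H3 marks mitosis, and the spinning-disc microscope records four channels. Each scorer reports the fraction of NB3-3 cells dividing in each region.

1. Fill the two open channels with Msh and Engrailed. Msh takes priority because the usual NB3-3 position in the thorax holds a different Eagle-positive neuroblast, provisionally NB3-4. Scoring by location would credit its divisions to NB3-3.

2. Hide the mitosis channel while naming cells, so that it cannot influence your choice.

3. Look for five Eagle-positive precursors per thoracic hemisegment and four per abdominal one, including the NB6-4 glioblast. Reinspect any thoracic count of four, because a cell may be hidden.

4. Exclude the two posterior cells with Engrailed, since these are NB6-4 and NB7-3.

5. Mark the remaining Msh-negative cell as NB3-3. Msh rules out both anterolateral NB2-4 and thoracic NB3-4, which lies immediately medial to your target.

6. Check that A2 to A4 lack that medial double-positive neighbour, which controls for scoring errors.

7. Log each cell's markers and how often all five are visible, because evidence for NB3-4 is limited and its detection rate is unknown.

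8. Reveal phospho-histone H3 and divide mitotic NB3-3 cells by all identified NB3-3 cells in each region.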